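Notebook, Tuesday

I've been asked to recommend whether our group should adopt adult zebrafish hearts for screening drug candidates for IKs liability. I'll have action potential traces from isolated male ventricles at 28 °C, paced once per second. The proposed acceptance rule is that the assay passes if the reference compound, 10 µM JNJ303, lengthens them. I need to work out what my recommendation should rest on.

That rule could approve an assay without showing that it detects IKs at all. JNJ303 does prolong these action potentials, but the same dose scarcely inhibits expressed zebrafish Kv7.1/KCNE1. I suspect a different, unidentified target, though I can't dismiss native channels short of KCNE1.

I need chromanol 293B as my reference. I'll block IKr with 10 µM E4031 for half an hour, reset the baseline, and add 100 µM chromanol without removing E4031. Readings at 10, 20 and 30 minutes will be matched to hearts given only E4031 or only chromanol.

What would convince me? First, chromanol's percentage effect on APD80 should grow under E4031. About twofold is my expectation, but the statistical support is thin. Second, the extra time should fall mainly between 25% and 80% repolarization. Third, that dose should block the zebrafish channel in oocytes.

Even then, a quiet heart wouldn't clear a candidate, since a potent human blocker can miss the fish channel. I'll accept the hearts as reporting zebrafish IKs only if my three criteria agree, and I'll recommend expressed human channels for liability decisions.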